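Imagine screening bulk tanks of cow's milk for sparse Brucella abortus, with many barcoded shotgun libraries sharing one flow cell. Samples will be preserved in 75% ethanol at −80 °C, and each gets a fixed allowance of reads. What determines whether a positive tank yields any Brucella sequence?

Reads sample the available DNA. With N reads and DNA masses B for Brucella, H for host and O for others, expect about N × B/(B + H + O) target reads. In total extracts, H can push this below one.

Selectively lysing host cells and digesting exposed DNA leaves fractions b, h and o, giving N × bB/(bB + hH + oO). While host dominates, the gain is roughly b/h, so bacterial protection need not be perfect.

That gain is unmeasured by sequencing after ethanol storage, but tens of cells per mL remain detectable with HostZERO. Deplete before building the libraries.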